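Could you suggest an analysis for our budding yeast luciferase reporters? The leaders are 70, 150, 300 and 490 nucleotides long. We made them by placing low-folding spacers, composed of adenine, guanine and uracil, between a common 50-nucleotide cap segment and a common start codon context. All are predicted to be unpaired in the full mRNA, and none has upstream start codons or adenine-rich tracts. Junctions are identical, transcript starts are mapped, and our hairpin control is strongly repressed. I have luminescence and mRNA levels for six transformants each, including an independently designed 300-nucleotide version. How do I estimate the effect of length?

You can analyze this directly as a length series. Such curves become misleading when designing against folding enriches cytosine-rich repressive motifs, so that longer leaders carry more of them, or when truncation changes the sequence at the cap. Your spacers contain no cytosine and sit between identical ends and junctions. Those motifs therefore cannot accumulate, and there is no reason to rebuild anything.

1. Subtract the luminescence of a strain without the reporter, and check that all readings lie within the assay's linear range.
2. Express luminescence per amount of cells, and reporter mRNA relative to a stable reference transcript from the same culture. Divide the first value by the second, so that differences in transcript abundance are not counted as translation.
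3. Divide each ratio by the geometric mean for the 70-nucleotide leader and take the base-two logarithm. Treat transformants as the replicates, averaging any repeated wells first.
4. Plot every transformant against length, leaving out the hairpin control. If the trend is reasonably straight, fit a line. Multiply its slope by 420 and raise two to that power to get the output of the longest leader relative to the shortest. If it bends, compare those two groups directly. Give a confidence interval either way.
5. Show the two 300-nucleotide designs side by side. Agreement argues against a peculiarity of one spacer.
6. Report the hairpin separately. Provided it lies far from the cap, its repression supports initiation by scanning.

A loss of around half over this range would be unsurprising, although that expectation comes from a single yeast reporter under normal growth. Report your estimate as the effect of length for these unstructured leaders in your conditions. A shallow slope would suggest that scanning is not rate limiting, but would not tell you whether the ribosome diffuses or is driven by a motor.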